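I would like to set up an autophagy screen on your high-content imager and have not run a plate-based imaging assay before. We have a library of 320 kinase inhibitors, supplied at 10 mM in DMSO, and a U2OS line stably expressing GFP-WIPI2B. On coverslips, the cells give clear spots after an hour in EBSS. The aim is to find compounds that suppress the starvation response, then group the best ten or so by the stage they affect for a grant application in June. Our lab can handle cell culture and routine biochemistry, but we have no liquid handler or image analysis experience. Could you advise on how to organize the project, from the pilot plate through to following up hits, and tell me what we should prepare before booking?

I'd screen at 1 µM in 96-well plates, with a fixed endpoint after one hour in EBSS. At 80 compounds and 16 controls per plate, that is four plates per run, manageable with a multichannel pipette.

- Allow three weeks for the pilot. Seed 8,000 to 12,000 cells per well the day before, and compare fed, starved, and starved with 1 µM SAR405, a VPS34 inhibitor. Fix in 4% formaldehyde for 15 minutes, stain with Hoechst, and image about 300 cells per well at 20x or 40x. Aim for a Z′ near 0.5 or better between the starved conditions on two days.

- Screen twice, on separate days. Pretreat for 30 minutes, wash twice with EBSS, then starve with compound present and 0.1% DMSO throughout. Stagger plates to keep timing equal.

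- Score spots per cell relative to each plate's controls, using the imager's software or CellProfiler. Shortlist compounds giving over 50% suppression twice, and inspect their images for cell loss, rounding and fluorescence. If hits are scarce, repeat at 10 µM, accepting more off-target effects.

- Allow three weeks to confirm about twenty hits with eight-point dose curves, then reorder the best ten.

- Reserve a month for staging. Blot for phospho-S6K, phospho-ATG14 Ser29, and LC3 with and without 100 nM bafilomycin. Persistent S6K phosphorylation suggests failed mTORC1 shutdown, while loss of ATG14 phosphorylation alone points to ULK1. If both respond normally, suspect VPS34, WIPI2 recruitment or later assembly, and check VPS34 with a 2xFYVE reporter. Many kinase inhibitors hit VPS34 or ULK1 directly, so treat their advertised targets cautiously.

- Before calling a hit a recruitment block, fractionate identically treated cells without detergent, since WIPI2 on tiny stalled membranes could also look diffuse. Blot total, soluble and membrane fractions for WIPI2 and fraction markers. Loss from membranes with steady totals supports failed recruitment, while retention with reduced LC3 lipidation suggests a later block. This may not resolve cleanly in U2OS, and pellets include other membranes and aggregates, so first check that SAR405 lowers the pellet signal.

Keep compounds that increase spots too, because blocks downstream of WIPI2 can cause accumulation.

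Before booking, freeze a mycoplasma-tested cell batch, buy black optical-bottom plates and control inhibitors, and prepare 1 mM daughter plates with a spreadsheet map. Bring your coverslip images and request analysis training with the first session. Starting by February should leave May for figures, and dose curves plus blots would suffice for provisional groups if time gets tight.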